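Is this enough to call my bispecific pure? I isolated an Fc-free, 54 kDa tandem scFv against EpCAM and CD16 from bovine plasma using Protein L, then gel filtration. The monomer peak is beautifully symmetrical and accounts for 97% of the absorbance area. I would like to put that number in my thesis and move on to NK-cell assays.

**Best answer:** Peak area cannot establish that. Despite the binding charts, Protein L eluates from bovine plasma can carry IgG, albumin–product complexes and roughly 50 kDa kappa chains that hide beneath your monomer. Run the eluate through Protein G before gel filtration and keep the flow-through: IgG sticks, while your Fc-free molecule should pass. Verify IgG removal by ELISA and check recovery. The other contaminants can remain, so choose fractions using albumin blots and silver-stained nonreducing 8% gels. A 50 kDa band that drops to 25 kDa upon reduction suggests light-chain dimers.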